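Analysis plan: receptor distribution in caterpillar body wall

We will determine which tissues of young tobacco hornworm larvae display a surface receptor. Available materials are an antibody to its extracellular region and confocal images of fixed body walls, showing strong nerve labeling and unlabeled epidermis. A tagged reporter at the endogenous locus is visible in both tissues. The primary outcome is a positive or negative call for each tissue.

The conventional analysis would accept stained nerves as validation and score the epidermis negative. However, fixing first can hide a protein in one tissue alone. We will therefore also incubate live preparations with primary in detergent-free saline for 15 minutes, then rinse and fix. Because the precedent is qualitative and comes from one antibody against fly Basigin, both orders will be tested with Tween-20 and with Triton X-100. A positive call requires epidermal signal above identically imaged no-primary controls, in agreement with the reporter. Otherwise, epidermal expression will remain unresolved.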